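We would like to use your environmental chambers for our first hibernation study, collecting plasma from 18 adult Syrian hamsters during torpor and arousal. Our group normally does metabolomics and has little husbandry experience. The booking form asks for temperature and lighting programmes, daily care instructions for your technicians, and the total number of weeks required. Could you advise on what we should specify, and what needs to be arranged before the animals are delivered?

I would book 24 weeks: two for acclimatisation, eight of short days, and up to fourteen for cooling and collection, since onset varies widely.

Specify 14 hours of light at 20 to 22 °C on arrival, then 8 hours at 20 °C. Afterwards, cool to 5 °C over about a week, keeping the same lighting.

Request single housing, deep bedding, nesting material and unrestricted food and water. Rationing food after three weeks of cold can bring onset forward by up to about two months, but I would avoid it here, because underfeeding alters plasma metabolites and needs close welfare monitoring. Technicians should quietly record chamber temperature and each animal's state daily, check bottles, and spot-clean only when animals are awake, leaving hoards intact. Torpid hamsters are cold, curled and barely breathing, so nobody should assume one is dead. Sawdust sprinkled on the back reveals arousals between checks.

Before delivery, arrange ethical approval covering cold exposure and blood collection, veterinary cover with humane endpoints, weekend staffing, alarms and backup power. If you need 18 usable animals, order about 24 to 26 of one sex and age, because some never hibernate. Temperature telemetry gives the best staging and can be implanted after acclimatisation, but nest sensors avoid surgery.

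Define sampling points now, such as 48 hours into torpor and three hours after inducing arousal, following at least three bouts. Torpid animals bleed poorly, so arrange trained help for terminal cardiac collection under anaesthesia. Keep the anaesthetic, anticoagulant and processing time consistent, and consider additional warm-housed controls.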